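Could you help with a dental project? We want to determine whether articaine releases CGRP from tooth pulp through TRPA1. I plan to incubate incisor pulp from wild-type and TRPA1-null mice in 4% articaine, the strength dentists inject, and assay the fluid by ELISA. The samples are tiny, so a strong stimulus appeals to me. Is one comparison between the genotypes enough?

Compare the genotypes across several dilutions first, say 1, 3, 10 and 30 mM alongside your 4%, using fresh pulp, matched pH and baseline subtraction. A strong stimulus could conceal TRPA1's role. In sciatic nerve, lidocaine reveals the knockout at 10 mM, but at 30 mM it triggers channel-independent release and wild-type output drops. That drop might reflect channel desensitisation or interference with exocytosis. Articaine in pulp may have a different useful range, so do your definitive experiment at whichever dilution best distinguishes null from wild-type pulp.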